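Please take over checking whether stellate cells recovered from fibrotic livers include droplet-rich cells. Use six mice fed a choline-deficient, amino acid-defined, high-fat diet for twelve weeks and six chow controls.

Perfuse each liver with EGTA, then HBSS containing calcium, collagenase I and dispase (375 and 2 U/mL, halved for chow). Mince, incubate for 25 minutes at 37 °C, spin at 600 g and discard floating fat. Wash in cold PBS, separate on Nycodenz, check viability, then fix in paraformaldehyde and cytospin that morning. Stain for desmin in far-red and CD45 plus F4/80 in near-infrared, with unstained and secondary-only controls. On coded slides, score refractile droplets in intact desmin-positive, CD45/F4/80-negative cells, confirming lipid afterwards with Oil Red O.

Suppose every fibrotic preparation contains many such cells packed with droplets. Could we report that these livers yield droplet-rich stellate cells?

Your claim concerns the presence of these cells in the preparations, so what matters most is whether anything could create convincing false positives.

Nycodenz favours buoyant, lipid-rich cells and may lose activated stellate cells that have shed their stores. Discarding the floating fat could remove some very buoyant cells, and the different enzyme doses could alter recovery between groups. These effects would distort an estimate of frequency in the liver or a numerical comparison with chow, but selection cannot supply cells that were absent.

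Mistaken identity is more relevant, since this diet produces fatty hepatocytes and foamy macrophages. However, hepatocytes lack desmin, and macrophages that have engulfed stellate material should be excluded by CD45 and F4/80. Proteases can trim surface epitopes, but widespread misclassification would require both markers to vanish from cells that also show convincing desmin staining. Retinoid autofluorescence lies well away from your detection channels, and the unstained controls should expose broader fluorescence from ceroid.

The digest will also contain free hepatocyte fat. Some could stick to cells, but it is largely removed by flotation and washing, and would hardly mimic an intact cell packed with droplets. The short warm digestion offers little time to build such stores, and fixation that morning avoids changes in culture. Paraformaldehyde preserves droplets, while Oil Red O distinguishes lipid from other refractile inclusions. Any lipid extracted during staining would make you undercount. The stain does not establish vitamin A content or quiescence, but your statement claims neither.

I would go ahead as planned and, given that result, report that these fibrotic livers yield droplet-rich stellate cells. I am confident that the risk of an artefact producing many such cells in all six preparations is low. The finding would also be biologically plausible, because stellate activation is uneven across a fibrotic liver and droplet loss is gradual. Your wording already confines the conclusion to the cells recovered, which is what this method can support.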